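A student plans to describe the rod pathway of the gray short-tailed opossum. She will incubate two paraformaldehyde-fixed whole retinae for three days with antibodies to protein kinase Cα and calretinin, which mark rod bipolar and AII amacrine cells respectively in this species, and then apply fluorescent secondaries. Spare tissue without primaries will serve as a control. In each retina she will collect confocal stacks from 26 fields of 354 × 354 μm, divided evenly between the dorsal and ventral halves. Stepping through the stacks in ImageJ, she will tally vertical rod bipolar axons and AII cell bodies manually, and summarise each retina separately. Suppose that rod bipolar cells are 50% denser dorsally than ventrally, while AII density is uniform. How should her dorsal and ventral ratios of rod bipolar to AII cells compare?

The dorsal ratio should be about 1.5 times the ventral one. Each rod bipolar cell sends down one axon and each AII cell has one cell body, so the tallies measure cell numbers directly. Raising the numerator by 50% while holding the denominator constant raises the ratio by 50%.

Manual counting does involve judgement, since a faint axon may be missed or two adjacent ones scored as one. To erase the difference, however, she would have to miss a third of the dorsal axons while finding all the ventral ones, or make a similarly lopsided error with the AII cells. That is implausible for distinctly labelled structures that can be followed through successive optical sections. Both halves share the same staining and observer, so a general tendency to undercount either cell type would shift both ratios by the same factor and leave their comparison intact. Occasional slips will also matter little across 13 fields per half, which together cover about 1.6 mm² and should contain many hundreds of cells or more.

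The straightforward expectation therefore holds. In each retina, she should find roughly 50% more rod bipolar cells per AII cell dorsally, allowing for ordinary variation among fields. If the ventral ratio were 4:1, for example, the dorsal ratio would be about 6:1.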